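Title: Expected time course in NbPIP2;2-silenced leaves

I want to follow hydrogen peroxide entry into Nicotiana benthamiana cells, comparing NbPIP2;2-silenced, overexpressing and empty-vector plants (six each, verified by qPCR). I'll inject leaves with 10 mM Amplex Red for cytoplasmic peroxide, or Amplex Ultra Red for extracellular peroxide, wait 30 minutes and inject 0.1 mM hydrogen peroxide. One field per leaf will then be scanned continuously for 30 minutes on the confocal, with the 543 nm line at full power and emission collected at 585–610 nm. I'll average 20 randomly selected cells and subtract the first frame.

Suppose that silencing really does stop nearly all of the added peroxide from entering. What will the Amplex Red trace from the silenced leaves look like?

The detail that stands out is 30 minutes of continuous scanning at full laser power. Amplex Red is read as its oxidation product, resorufin, which absorbs at 543 nm. Excited resorufin can itself drive the oxidation of more Amplex Red, so light produces signal without any added peroxide, and the product accelerates its own formation.

That needs some starting resorufin, spare probe and a substantial light dose, and you have all three. Traces of resorufin are present in the stock, and more will form during the 30-minute wait in a wounded leaf containing peroxidases. At 10 mM, the injected probe is a hundred times more concentrated than your peroxide, so oxidizing just 1% of it would match the most that the added peroxide could yield. The same field also receives the entire exposure.

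So I would expect the silenced trace to rise even with entry blocked. It may curve upward at first, then level off or fall as resorufin bleaches or the local probe runs down. The exact size and shape depend on the power reaching the leaf, but the rise could be enough to hide much of the difference from empty-vector plants. Subtracting the first frame removes only the starting offset, and averaging 20 cells retains an artefact that they all share. Although all three groups get the same light, it won't cancel neatly, because its rate depends on how much resorufin each already contains. You could wrongly conclude that peroxide still enters freely.

Keep the infiltrated leaves dark, use the lowest workable laser power, and take single frames every few minutes. Include probe-loaded leaves injected with buffer for each plant group, and compare the scanned field with a previously unlit one at the end. Once those agree, blocked entry should give a silenced trace close to its own buffer control.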